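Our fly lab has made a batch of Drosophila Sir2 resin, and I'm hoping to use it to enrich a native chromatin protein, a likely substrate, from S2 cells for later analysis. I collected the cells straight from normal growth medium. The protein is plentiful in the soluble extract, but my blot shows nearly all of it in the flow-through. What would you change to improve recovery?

Add 10 mM nicotinamide to the growing cultures 24 hours before collection, and keep a vehicle flask for comparison. Your protein may be flowing through because the cells have already deacylated it, weakening its hold on Sir2 without dimming its band. Treating the extract cannot reverse this.

Load both preparations without added NAD⁺, include tag-only resin, and compare the fraction of input recovered. This exposure is borrowed from limited mammalian work, so adjust it against S2 viability and the protein's abundance and acylation. Higher recovery alone won't prove it is a Sir2 substrate.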